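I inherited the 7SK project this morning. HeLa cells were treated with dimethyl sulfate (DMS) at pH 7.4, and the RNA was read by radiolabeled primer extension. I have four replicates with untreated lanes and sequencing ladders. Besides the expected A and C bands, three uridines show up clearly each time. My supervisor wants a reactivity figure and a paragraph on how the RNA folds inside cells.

My first impulse is to call those uridines a strained loop, but this RNA has been exposed to modifying enzymes. My ladders cannot distinguish U from pseudouridine, which may react better with DMS. That link hasn't held in every lab, so I need my own test.

I'll confirm that the bands exceed background and give U and G their own color in the figure. Only the folding file gets them marked as missing. I'll also look up known 7SK modifications.

Then I need about 30 micrograms of total RNA without DMS exposure. It gets 0.17 M CMCT, a carbodiimide, in urea-bicine-EDTA near pH 9 for 10 minutes at 37 °C. After precipitation, four hours at 37 °C in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4, should leave adducts only on pseudouridine. I'll extend beside a no-CMCT control, leaving strong natural stops unscored.

Matching stops would mean probable accessible pseudouridines. For DMS-only sites, I can consider unusual surroundings. Meanwhile, my paragraph will name both explanations.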